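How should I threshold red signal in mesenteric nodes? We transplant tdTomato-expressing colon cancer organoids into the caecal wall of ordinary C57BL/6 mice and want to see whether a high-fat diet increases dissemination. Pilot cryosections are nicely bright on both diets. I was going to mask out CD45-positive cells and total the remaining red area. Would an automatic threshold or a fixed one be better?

Best answer: Neither will separate cancer cells from follicular dendritic cells, which collect tdTomato released by tumours and survive your CD45 mask. They can light up uninvolved nodes on both diets and hide a difference. Add IgD to show follicles and CD21/35 to show these networks, then remove the web-like signal following them. Measure only whole, nucleated, marker-negative cells filled with reporter, leaving out macrophage puncta. Compare animals with equally sized primaries, since diet may alter growth. The evidence comes from a mammary model, so check the overlap on your spare pilot sections first.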